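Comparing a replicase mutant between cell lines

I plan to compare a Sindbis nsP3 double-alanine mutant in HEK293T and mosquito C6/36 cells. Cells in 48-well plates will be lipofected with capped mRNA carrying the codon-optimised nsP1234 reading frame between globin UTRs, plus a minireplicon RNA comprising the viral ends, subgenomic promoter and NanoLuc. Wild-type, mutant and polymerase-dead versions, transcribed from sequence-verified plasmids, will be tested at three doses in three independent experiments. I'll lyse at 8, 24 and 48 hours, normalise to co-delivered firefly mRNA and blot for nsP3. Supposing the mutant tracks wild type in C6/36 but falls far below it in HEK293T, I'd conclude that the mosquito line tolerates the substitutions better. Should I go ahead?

Both RNAs arrive as a single pulse, so we should first ask what lasts. The replicase mRNA cannot amplify itself and probably decays over hours to a day, while NanoLuc accumulates. Late readings could therefore plateau and let a slow mutant catch up, but three doses and an 8-hour sample should expose that. Firefly signal may be weak by 48 hours, though the earlier samples remain usable. Codon usage, globin UTRs and lipofection could shift expression severalfold between species, but comparing mutant with wild type within each line, supported by the dose series and blot, largely handles this. The polymerase-dead control defines background.

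Now we can put the culture conditions side by side. No temperatures are stated, but C6/36 cells normally grow at about 28 °C and HEK293T at 37 °C. Changing host therefore also warms the replicase by nine degrees. Two alanine substitutions might cost roughly 1 to 4 kilocalories per mole of stability, and that warming might remove another 1 to 2 from a domain or interface with only about 5 to spare. Wild type could tolerate the heat while the mutant misfolds or assembles too slowly.

An ordinary temperature-sensitive mutant, a familiar thing in Sindbis, would thus give exactly the predicted pattern without any difference in host tolerance. Normalising to wild type cannot remove an effect specific to the mutant, and equal nsP3 bands would not show that the protein works.

I would go ahead with one addition: run the same HEK293T comparison at 28 °C alongside 37 °C. These cells should tolerate two cool days better than C6/36 would tolerate 37 °C, and wild type controls for the general slowing. If the defect persists at 28 °C, the host interpretation is reasonable; if it disappears, temperature is the likelier explanation. I am confident the confound matters, though I cannot predict whether this mutant is affected.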